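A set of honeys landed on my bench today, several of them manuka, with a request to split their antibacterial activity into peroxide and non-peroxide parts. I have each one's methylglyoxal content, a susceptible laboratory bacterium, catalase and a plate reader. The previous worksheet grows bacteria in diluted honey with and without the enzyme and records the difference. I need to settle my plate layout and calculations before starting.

I can't assume that catalase only removes peroxide. It can also weaken inhibition by methylglyoxal (MGO), for reasons that remain unproven, so the worksheet could overstate peroxide. Catalase-only wells and peroxide spikes wouldn't reveal that. I need artificial honey matched to each sample's MGO, with and without catalase.

I'll dilute real and artificial honeys identically across 1–32% w/v, inoculate about 1,000 cells/mL, and keep untreated, catalase-only and sugar-only controls. Dilute manuka mainly prolongs lag, which final density would miss, so I'll record for 24 hours.

My delay, D, will be the time to 10% of the untreated maximum blank-corrected density, minus the time for broth with the same catalase treatment. Wells that never cross stay out of the subtraction.

For each dose, I'll calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). I'll report peroxide's share as roughly (P − R)/D(honey) to P/D(honey). Unless P exceeds R beyond replicate error, I haven't shown a peroxide contribution. This adjustment is unvalidated and assumes additive delays, so I'll measure peroxide production too.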